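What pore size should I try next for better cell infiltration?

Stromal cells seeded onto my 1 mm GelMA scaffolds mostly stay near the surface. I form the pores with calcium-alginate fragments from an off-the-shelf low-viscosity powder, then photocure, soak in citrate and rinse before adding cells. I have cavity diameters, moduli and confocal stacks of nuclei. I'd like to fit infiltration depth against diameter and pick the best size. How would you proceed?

Establish that the pores are empty before fitting anything. Long alginate chains can remain in GelMA after citrate dissolves the fragments, which could confound your depths.

Rebuild with alginate degraded to about 16 kDa: stir it at 20 mg/mL for three days at 80 °C, dialyze using 3.5 kDa tubing, and freeze-dry. Leach unseeded scaffolds for 48 hours (55 mM citrate/PBS, 37 °C). Reports on this fix are mixed, so track fluorescein-labeled alginate at the scaffold core against an undegraded control. Once it clears, test pore interconnection separately and then compare sizes.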